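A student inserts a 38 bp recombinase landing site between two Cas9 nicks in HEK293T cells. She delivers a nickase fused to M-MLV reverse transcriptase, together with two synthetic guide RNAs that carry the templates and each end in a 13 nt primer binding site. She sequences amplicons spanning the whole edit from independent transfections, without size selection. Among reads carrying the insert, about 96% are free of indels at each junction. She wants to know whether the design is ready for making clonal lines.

A junction records where copying actually began, which need not be where the primer was designed to anneal.

1. When would that make a 13 nt site a concern?

It matters when LINE-1 ORF2p copies a polyadenylated RNA. That enzyme favors poly(A) and accepts mismatched primers, so the first flap can apparently start on the tail. About half of the reads at that junction may be faulty, and sites near 30 nt are then the better starting point.

2. Does this reasoning apply to her experiment?

It does not. Her enzyme is M-MLV reverse transcriptase, and her templates end at their binding sites, leaving no tail to prime on. This is paired prime editing, for which 13 nt is an ordinary length. Her reads also cover both junctions without a gel cut that could hide faulty products.

3. What should she do next?

She should keep the design and take the measured accuracy at face value. She can divide correct insert reads by all quality-passing reads to estimate editing frequency, use that to plan how many clones to pick, and genotype them as usual.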